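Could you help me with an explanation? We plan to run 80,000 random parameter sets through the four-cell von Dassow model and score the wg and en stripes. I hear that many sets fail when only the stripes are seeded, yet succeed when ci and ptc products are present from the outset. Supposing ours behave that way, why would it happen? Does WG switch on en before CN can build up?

Those sets fail because of their starting values, but the mechanism, including the race you suggest, is unproven. Large early swings may carry cells to another stable pattern, or the benefit may come from having CN where en must stay off.

The remedy works regardless, yielding around sixfold more successes in this model. For every set, solve the steady state of ci, CI, CN, ptc and PTC without EN or HH. Start all cells outside the en stripe at those levels, with zeros inside. Run all 80,000 that way.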